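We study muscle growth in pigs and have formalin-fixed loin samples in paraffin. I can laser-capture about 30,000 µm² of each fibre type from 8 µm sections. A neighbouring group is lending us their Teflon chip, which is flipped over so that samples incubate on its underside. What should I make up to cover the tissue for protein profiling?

Make up 25 mM triethylammonium bicarbonate in water alone and put 13 µL on each sample. Resist copying a tube recipe with stronger buffer and dodecyl maltoside. Suspended drops probably lose little protein to Teflon, so the detergent has little to offer, and you should expect fewer identifications the more you add. Even a trace can lower the total.

Muscle may behave differently, and other groups' results are mixed. Before committing your collection, process five matched cuts without detergent and five with 0.02%, search the sets separately, and compare protein and peptide counts.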